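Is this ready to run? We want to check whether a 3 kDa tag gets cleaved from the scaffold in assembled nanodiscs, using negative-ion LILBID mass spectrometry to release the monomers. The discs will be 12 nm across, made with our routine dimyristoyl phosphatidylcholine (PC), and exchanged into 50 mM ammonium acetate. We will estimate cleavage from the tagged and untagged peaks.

Best answer: Salt adducts are the usual concern, but your volatile buffer deals with those.

I would question the assumption that a component with no net charge will leave cleanly. What stays attached probably depends more on the surfaces in contact than on charges elsewhere. The scaffold mainly touches lipid tails, which may be why PC clings so well. Expect a spread of nearly twenty lipids, when your tag weighs only four or five. The two populations will overlap, and cleaved scaffold carrying lipid could be scored as uncleaved.

Change the lipid first. Anionic headgroups do not increase retention: with dioleoyl chains, PC, phosphatidylglycerol (PG) and phosphatidylserine are about equal. PC stays high with short saturated chains, but PG drops by nearly half. Use dimyristoyl PG, and 8 nm discs if your question permits, to shed another four or five lipids. Some overlap will remain, so run fully tagged and untagged controls at one laser energy, and confirm that their adduct ladders are distinguishable.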